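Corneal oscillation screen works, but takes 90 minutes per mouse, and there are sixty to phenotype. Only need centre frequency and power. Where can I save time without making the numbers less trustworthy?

The biggest saving is probably in overlapping animals and shortening the recording, since centre frequency and power need much less data than peak shape does. I'd aim for about five clean minutes per mouse and 30 to 40 minutes on the rig.

Check that against the recordings you already have. Cut them into one, two, three and five-minute pieces and compare each estimate with the full-length result, including your weakest oscillators. Choose the shortest duration that meets a tolerance set beforehand, say 0.5 Hz for frequency and 1 dB for power, or tighter if you expect small group differences. Power will probably set the limit. Slide that window through the session too, to find how soon after induction the values settle, and use that fixed delay for everyone.

Then move the waiting off the rig. Dark-adapt the day's animals together overnight, prepare drugs and labels beforehand, and let one mouse recover in a warmed cage while you record the next. With a second person monitoring, you can overlap induction too, provided each mouse has the same interval from injection to recording. Drop flash series and drug tests from the routine screen, keeping them for a small subset. If you have spare channels, record both eyes together and average them as one animal. A second station helps if settling turns out to be the bottleneck, but balance genotypes across stations.

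Don't economise on temperature control, settling time or electrode placement. Temperature and anaesthetic depth can shift frequency, and corneal contact directly affects power. Keep the ECG and breathing channels as well, and look at a live spectrum for the first 30 seconds so that you can fix a bad contact immediately.

Before committing, run five or six mice with the short protocol and let the recording continue to the usual length. If the estimates agree, eight to ten mice a day is realistic, with genotypes mixed within each day and a few controls throughout.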